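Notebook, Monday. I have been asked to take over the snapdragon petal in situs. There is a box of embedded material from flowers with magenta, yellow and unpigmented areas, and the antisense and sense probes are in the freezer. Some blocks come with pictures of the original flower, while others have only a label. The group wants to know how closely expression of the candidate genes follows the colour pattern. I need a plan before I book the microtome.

What I need is the colour of the very cells I probe. The flower pictures give that poorly, since I would be matching a curved surface to a thin, contracted slice. I might expect the alcohols to have stripped out vacuolar pigments already, but in snapdragon both anthocyanin and aurone can last into the wax. They go during dewaxing and the steps that follow. So I must photograph the sections while they are still in wax, and the blocks without pictures may be perfectly usable.

First I will cut a trial section across a boundary, mount it, dry it and view it unstained in brightfield. Retention could depend on our fixative, solvent times and bud stages. Colour should sit in the expected layer, leave unpigmented areas clear and recur in adjacent sections. If it is missing or smeared, I will have to use fresh petal pictures with landmarks I can find again. Any new tissue gets photographed at harvest and embedded without eosin, which could hide the pigment.

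Next I will record every section destined for a probe, with exposure and white balance locked. Each needs an overview, boundary close-ups containing veins or odd cells, and a note of its position and orientation. No slide enters solvent until I have reviewed its images, because there is no second chance.

Then I will hybridize normally, including sense controls to reveal any pigment that resembles signal, and photograph the same fields again. I will align on anatomy, since aligning on the boundaries would force them to agree. A few landmarks held back will give me the alignment error.

Finally, I will mark the two boundaries independently and count the epidermal cells between them in several flowers. Offsets below my error stay unresolved, and larger ones could reflect pigment outlasting its transcripts. I have only qualitative grounds for trusting retained colour, so any claim at the level of a few cells needs a comparison with fresh tissue.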